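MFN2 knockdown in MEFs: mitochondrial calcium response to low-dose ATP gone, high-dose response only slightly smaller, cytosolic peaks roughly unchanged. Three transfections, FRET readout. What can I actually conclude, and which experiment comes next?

You can conclude that the knockdown reduces the mitochondrial response to weak stimulation, while uptake during strong stimulation is largely preserved. That fits impaired local ER-to-mitochondria transfer, but does not demonstrate lost tethering, and MFN2's role there is disputed. Lower membrane potential, altered MCU or MICU1 levels, or fragmentation could look similar. Sensor saturation could also hide a larger high-dose defect.

Next, I would measure uptake in digitonin-permeabilized cells, bypassing the ER. Use intracellular buffer with respiratory substrates and thapsigargin, and apply buffered free calcium at roughly 0.5, 1, 3 and 10 µM. Compare initial rates, with Ru360 as the negative control. Matching curves point to calcium delivery, so follow with ER calcium measurements and contact analysis by electron microscopy or SPLICS. Slower uptake points to the mitochondria themselves, so check potential with 10 to 20 nM TMRM and blot for MCU and MICU1.

Meanwhile, recheck your low-dose cytosolic traces for duration and oscillations, because equal peaks can conceal less total release. In future runs, finish with ionomycin and high calcium to find the FRET ceiling. FRET sensors such as 4mtD3cpv can also miss small rises near rest, so repeat the low dose with the more sensitive mito-R-GECO1 before calling that response abolished.

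Before attributing the effect to MFN2, confirm protein loss and rescue it with a knockdown-resistant construct, or reproduce it with a second siRNA, since repeat transfections cannot exclude off-target effects.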